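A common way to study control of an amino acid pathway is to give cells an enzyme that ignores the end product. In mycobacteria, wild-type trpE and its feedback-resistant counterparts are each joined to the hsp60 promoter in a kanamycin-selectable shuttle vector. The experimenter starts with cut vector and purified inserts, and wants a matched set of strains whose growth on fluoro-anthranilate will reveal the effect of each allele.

The route follows from what it takes to get a colony. A DNA circle must form, enter a cell, and let that cell divide many times. A point mutation hardly affects the first two events, but it can decide the third.

Since hsp60 is active in E. coli, a transformant begins making TrpE. Tryptophan restrains the wild-type enzyme, whereas a resistant one can keep consuming chorismate and releasing anthranilate. The tryptophan in rich broth cannot switch it off, and leaving out its partner subunit does not guarantee inactivity. If this activity stops growth, the surviving colonies will mostly hold empty or damaged plasmids. Expected correct clones equal colonies picked multiplied by the fraction correct, so extra picking achieves nothing when that fraction is zero.

E. coli serves only to amplify the DNA, and the mycobacterium can tolerate these constructs. The intermediate host can therefore be dropped, with these consequences.

1. The ligation becomes the transforming DNA, so make competent mycobacteria first and save most of each mutant reaction for them.
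2. Screening becomes slow, so suppress background through directional cloning or dephosphorylation, and gauge it with a no-insert ligation.
3. Salt causes arcing, so exchange the DNA into water before electroporation (initially 2.5 kV, 25 µF, 1,000 Ω, 0.2 cm gap).
4. Transformants will be scarce, so plate the entire outgrowth on 25 µg/mL kanamycin. M. smegmatis needs three to five days, and BCG needs three weeks.
5. The chromosome also carries trpE, so screen by PCR across a vector-insert boundary.
6. Plasmid rescue would restore the obstacle, so digest and sequence amplicons spanning promoter and insert.
7. Resistant alleles are dominant, so expect reduced fluoro-anthranilate susceptibility in tryptophan-free medium, with wild type resembling empty vector.

The toxicity is inferred from sparse evidence, and use beyond BCG is an extrapolation. To check your own constructs, put a little of each ligation into DH5α and see whether only wild type is recovered.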